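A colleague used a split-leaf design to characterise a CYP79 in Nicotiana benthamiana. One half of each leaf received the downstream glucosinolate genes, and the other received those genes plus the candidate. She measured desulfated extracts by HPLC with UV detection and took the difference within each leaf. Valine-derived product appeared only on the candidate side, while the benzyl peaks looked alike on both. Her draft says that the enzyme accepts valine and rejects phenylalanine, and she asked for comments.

The valine assignment is supported, but phenylalanine remains an open question. Pairing removes variation between leaves. It does not ensure that the host makes the same amount of benzyl glucosinolate in both halves, because an active CYP79 can abolish that background where it is expressed. Matching peaks could therefore come wholly from the host on one side and wholly from the enzyme on the other. More leaves would only make a biased difference more precise.

I recommend the following revision.

1. Add patches expressing CYP79D2, an active enzyme that uses valine and isoleucine. Match the downstream genes and each strain's dose across treatments, and quantify every product in all of them.

2. Replace the differences with the measured concentrations, showing the candidate, both controls and the detection limits together.

3. Compare the controls. If benzyl glucosinolate drops with CYP79D2, host and enzyme contributions cannot be treated as additive. Subtraction needs a demonstrably stable background, although it hardly affects products far above that background.

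4. Express any attributed amount as a range from max(0, M − B) to M, where M is the candidate mean and B is the no-CYP79 mean. This leaves out sampling error and assumes that the candidate does not increase host output.

5. Accept a significant excess over B as support, and call equality unresolved. If the candidate makes its valine product abundantly and keeps a benzyl peak that a comparably active CYP79D2 eliminates, weak phenylalanine use is suggested. Check for oxime formation in microsomes supplied with phenylalanine only.

6. Run both the aliphatic and aromatic core sets before excluding anything, since the set can shift a product severalfold. Give chain elongation genes their own treatment.

Evidence for suppression is sparse, its cause is untested, and weaker enzymes may suppress less. She should therefore not subtract the CYP79D2 value either. Her conclusion should describe acceptance in this host with these genes, leaving the native role open.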